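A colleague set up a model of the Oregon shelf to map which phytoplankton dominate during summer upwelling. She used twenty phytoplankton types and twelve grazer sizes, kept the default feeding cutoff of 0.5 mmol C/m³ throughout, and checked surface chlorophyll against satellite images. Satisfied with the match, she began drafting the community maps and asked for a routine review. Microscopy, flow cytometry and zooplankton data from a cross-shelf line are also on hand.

The maps need another run before they can be trusted. One cutoff for twelve grazer sizes can put cyanobacteria first and diatoms last, even inshore, without spoiling chlorophyll. The likely cause is that small grazers stop eating too early, sparing the strongest nutrient competitors. Halving or doubling the common value is unlikely to help.

Replace it with T = a·V^0.27, where V is grazer volume in µm³ and a = 0.012. A grazer of 10³ µm³ then stops at about 0.08 mmol C/m³, and one of 10⁸ µm³ at about 1.7. Subtract T from each grazer's total preference-weighted food, setting negative values to zero, to get X. Keep the existing maximum rate gmax and half-saturation constant k, and apportion the ingestion gmax·X/(X + k)·(1 − exp(−ΛX)) among prey, with Λ = 1 m³/mmol C.

Keep the original as a control and also try a = 0.025, which favors larger plankton. Support for this scaling is still narrow, so let the line's group biomass, seasonal changes and zooplankton-to-phytoplankton carbon ratio decide.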